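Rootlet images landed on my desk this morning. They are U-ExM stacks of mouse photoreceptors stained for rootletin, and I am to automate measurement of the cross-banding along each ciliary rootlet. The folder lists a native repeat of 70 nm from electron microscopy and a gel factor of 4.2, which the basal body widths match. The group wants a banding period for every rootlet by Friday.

Most people would multiply 70 by 4.2 and filter tightly around 294 nm. But that assumes rootlets swell as basal bodies do. I know that Trypanosoma brucei corset microtubules reach a spacing of about 300 nm, apparently sixfold, while the gel, cell length and circular axonemes all point to about 4.7. That tells me how far neighbouring structures can disagree, although it says nothing about the size or direction of any rootlet discrepancy.

My first task is therefore a broad search. I will find about ten stretches lying level near the coverslip, average just their planes, and take Fourier transforms. Along the rootlet axis, I will examine 0.8–2 times the prediction, about 235–590 nm, and log the dominant band's edges as 1/frequency. Keeping only that band should restore the striations on inversion, and deleting it should largely erase them.

The batch window will then sit on my measured mean and span the scatter. Friday's table will give expanded periods, each period divided by 70 nm, and the gel factor.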